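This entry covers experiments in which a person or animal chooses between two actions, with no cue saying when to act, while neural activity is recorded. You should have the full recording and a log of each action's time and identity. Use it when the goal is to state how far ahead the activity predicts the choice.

Slow signals remember their state. Epochs that differ at an action therefore differ before it, and aligned accuracy can build over a span set by relaxation time even when forecasting is impossible.

1. Take regularly spaced, past-only windows across all waiting periods. This matters most, because it includes occasions when a promising state produced no action.

2. Assign each window the next choice, plus a label for each of several horizons: first action, second action or neither. The horizons are what let you measure lead time.

3. Preserve natural class proportions in testing, and do not bin by time left before acting. Balancing misrepresents how rare actions are, and binning brings back selection by the future.

4. Compute held-out log loss by block, with and without the signal. The reduction estimates I = H(R) − H(R|S), the outcome's entropy minus its entropy given the signal. Evaluate choice and timing apart, since a signal may carry only one.

5. Group activity into states, fit a transition matrix at step Δt, and calculate τ = −Δt/ln|λ| from the eigenvalue λ ranked second in magnitude. This measures the signal's memory. Pick history length by held-out likelihood and try several state counts, so that τ does not depend on an arbitrary setting.

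6. Generate data from those dynamics, with an independent random gate triggering actions from choice-associated states at the observed rate. Run the aligned classifier on them. A matching ramp means your onset does not demonstrate an early decision. Label permutation cannot substitute, as the selected classes differ even under this null.

7. Report only horizons that pass step 4, and compare τ before contrasting regions or conditions, because slower signals look earlier.

These steps are data-hungry and rest on theory and simulation, so check your pipeline on the output of step 6. They do not rule out real prediction, especially with waits near τ. Analyses of activity following a stimulus are unaffected.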